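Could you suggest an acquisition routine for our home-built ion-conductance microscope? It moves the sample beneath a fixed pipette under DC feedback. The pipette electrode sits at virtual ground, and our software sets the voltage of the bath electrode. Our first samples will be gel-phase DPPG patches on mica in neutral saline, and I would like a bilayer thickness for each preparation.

The usual routine is to record both polarities and average them, but the heights are not symmetric about the thickness. Expect a roughly 5 nm DPPG bilayer to average near 3 nm. Height depends on bias because lipid and mica differ in charge, and driving the bath does not change that.

First, sort out your signs. Setting the bath to −100 mV puts the pipette at +100 mV relative to it.

Next, scan one edge with the pipette at +100, −100 and +100 mV, allowing 2–5 minutes after each switch. Include stacked bilayers if you find any. A reversible change at the mica step alone indicates the artifact, while a reading that fails to return suggests drift or sample change.

For an accurate thickness, measure the step between stacked layers, or use atomic force microscopy in your buffer at about 100 pN and compare with the expected molecular height. For routine preparations where a 1 nm error is acceptable, set your bath to −100 mV and use that scan uncorrected.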